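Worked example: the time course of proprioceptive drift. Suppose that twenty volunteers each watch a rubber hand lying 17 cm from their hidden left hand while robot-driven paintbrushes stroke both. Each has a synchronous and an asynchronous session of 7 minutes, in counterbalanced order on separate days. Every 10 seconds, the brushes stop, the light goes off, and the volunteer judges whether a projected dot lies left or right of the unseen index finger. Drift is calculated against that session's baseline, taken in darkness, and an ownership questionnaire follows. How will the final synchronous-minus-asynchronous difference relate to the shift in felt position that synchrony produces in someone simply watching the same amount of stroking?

Let's start with what the usual drift measurement was built on: a long, unbroken spell of stroking, with position judged before and after. The subtraction relies on asynchronous stroking holding drift down. Merely seeing a plausible hand near our own can pull felt position towards it, and sustained mismatch between seen and felt touch supplies the evidence that resists that pull. So the difference includes suppression by asynchrony as well as any enhancement by synchrony.

Does our schedule preserve that? We have roughly forty short bouts, each ending in darkness and a judgement about the hidden finger. Visual capture of position can act quickly and be refreshed whenever the light returns, whereas evidence that the touches belong to separate hands plausibly needs time to accumulate. We keep cutting that accumulation short. We should therefore expect the asynchronous session to drift towards the rubber hand too.

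We might hope that interruptions affect both sessions equally and cancel. But the synchronous session has no mismatch to weaken, so there is little reason for equal effects. If darkness also erodes the synchronous build-up, the gap shrinks further. Since the usual difference is only a few centimetres, a rough estimate of one or two centimetres of extra asynchronous drift would remove much of it. Baselines and counterbalancing cannot correct this, and the questionnaire could still favour synchrony strongly, because ownership and felt position can separate.

The final difference will therefore most likely underestimate the effect of synchrony during uninterrupted watching, and may be near zero, with both sessions showing drift. To get the quantity we want, we should add continuous synchronous and asynchronous blocks with matched stroking time, measured only before and after. For a time course, we can use separate blocks of different lengths, and a vision-only condition will show how much drift needs no stroking at all.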